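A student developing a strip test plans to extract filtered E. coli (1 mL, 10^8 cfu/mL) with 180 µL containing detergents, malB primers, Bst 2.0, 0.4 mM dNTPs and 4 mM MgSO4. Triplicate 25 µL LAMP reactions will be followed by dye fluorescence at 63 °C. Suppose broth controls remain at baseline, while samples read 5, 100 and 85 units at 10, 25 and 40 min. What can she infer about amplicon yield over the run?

I start with what the dye reports, which is the amount of double-stranded DNA as seen through the optics of the tube. A rise from 5 to 100 units between 10 and 25 min, with flat broth controls, looks like ordinary template-dependent LAMP. With roughly 10^8 cells extracted into 180 µL, there is plenty of template. If the dNTPs are 0.4 mM each, they cap the product at roughly 13 µg per 25 µL, so an early plateau as reagents run down is reasonable.

The drop to 85 makes me wonder whether amplicons are being destroyed. Bst 2.0 lacks the exonuclease activities that would do this, and DNA is chemically stable for 15 min at 63 °C. A crude extract does bring in E. coli nucleases, but they would have to stay active after 25 min of heating in detergent and then remove micrograms of DNA. That seems unlikely. Even a real 15% loss would leave far more product than a strip needs.

I find an optical explanation much more likely. LAMP releases pyrophosphate, which precipitates with magnesium and scatters light, while repeated illumination can bleach the dye. Either can lower the signal modestly without removing DNA. Dye binding can also saturate, so I would not treat fluorescence near the plateau as proportional to yield.

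She can infer that product accumulated mainly between 10 and 25 min and was probably at or near its plateau thereafter. The late dip is not good evidence of falling yield, and these readings give no absolute concentration. About 25 to 30 min looks sufficient at this cell density, and I would expect a 40 min reaction to hold about as much amplicon for the strip.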